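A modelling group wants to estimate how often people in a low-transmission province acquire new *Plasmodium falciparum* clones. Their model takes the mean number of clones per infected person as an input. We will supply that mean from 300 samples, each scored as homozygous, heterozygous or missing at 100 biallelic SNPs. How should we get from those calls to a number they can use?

Consider m independent clones at a SNP with allele frequency p. With perfect detection, a heterozygous call has probability 1 − p^m − (1 − p)^m. This is zero for one clone and approaches one as m grows. A sample with no heterozygous calls across the panel should therefore be estimated near 1.

Yet in simulated low-transmission *P. falciparum*, THE REAL McCOIL's categorical method puts some such single-clone samples in the teens when run with maxCOI 20 and the default start of 15. If a fraction f of all samples is assigned k clones instead of one, the mean rises by f(k − 1). Supposing f were 0.02 and k were 16, the modellers would inherit 0.3 spurious clones per person.

The cap bounds k, and matching it to the true maximum improves accuracy in simulations. So begin with a locally realistic cap and a starting value within it. The highest count in independent local reports is worth trying, though its benefit isn't established. Compare the final estimates with heterozygous-call counts, then send the mean with both settings, marking high estimates from zero-count samples as likely artifacts.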